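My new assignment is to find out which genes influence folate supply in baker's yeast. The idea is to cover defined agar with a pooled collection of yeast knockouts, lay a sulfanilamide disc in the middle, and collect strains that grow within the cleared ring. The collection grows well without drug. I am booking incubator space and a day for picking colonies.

I should book at least a week. In E. coli, sulfonamide-resistant mutants can take that long to appear inside a zone despite growing normally without drug, so picking when my lawn fills in could miss them. I cannot assume the same timing in yeast and must measure it. I will incubate parent-only plates alongside, count colonies inside the rings daily for seven days or more, and pick once library counts minus parent counts level off. An empty ring on day two is inconclusive, and any retest gets the full incubation.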